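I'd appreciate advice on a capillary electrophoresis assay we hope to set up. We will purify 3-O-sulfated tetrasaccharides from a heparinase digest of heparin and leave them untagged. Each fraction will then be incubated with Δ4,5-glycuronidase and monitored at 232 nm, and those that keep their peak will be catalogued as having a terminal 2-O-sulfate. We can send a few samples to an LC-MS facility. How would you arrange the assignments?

Make Δ4,5 2-O-sulfatase your first test. In sulfanilic-tagged digests of bovine mucosal heparin, 3-O-sulfated tetrasaccharides commonly escape glycuronidase even with an unsulfated terminal 2-position. Whether this carries over to purified, untagged fractions is an open question, so a retained peak is insufficient grounds for your catalog.

1. Start from the conditions used for tagged digests. Dilute 100 µL three- to fivefold in 5 mM sodium phosphate, pH 7.0, and incubate with 20 milliunits of sulfatase for 24 hours at room temperature.
2. Prepare an untreated portion and one given 20 milliunits of glycuronidase alongside it.
3. Check the enzymes in your format. Look for sulfatase to convert ΔIs-IIsglu and glycuronidase to remove ΔIIs-IIsglu.
4. Spend your LC-MS allowance on the untreated and sulfatase-treated pairs. Ultraviolet spectra offer weaker support, as terminal 2-O-sulfation moves the maximum near 232 nm about 2 nm lower.

Enter a free 2-OH when glycuronidase cleaves a fraction, and a probable free 2-OH when neither active enzyme changes it. Catalog a fraction as 2-O-sulfated when sulfatase lowers its mass by 80 Da.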